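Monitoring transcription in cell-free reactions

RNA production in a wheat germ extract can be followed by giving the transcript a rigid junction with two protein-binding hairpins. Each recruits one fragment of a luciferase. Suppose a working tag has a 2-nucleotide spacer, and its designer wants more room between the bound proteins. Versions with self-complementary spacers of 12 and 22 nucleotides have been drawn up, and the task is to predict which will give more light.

The telling detail is that the spacers are self-complementary. Their nucleotides form both sides of a helix, so it takes two to make one helical step. For n added nucleotides, rotation is about 33 × n/2 degrees and extension about 0.28 × n/2 nm. Confirm the number of pairs by folding the whole tag.

The 12-nucleotide version adds five pairs and swings one hairpin about halfway round. It should be nearly dark, since flexible protein linkers cannot be relied on to correct orientation. The 22-nucleotide version adds ten pairs and almost completes the circle. Although about 2.8 nm longer than the original, it should retain part of the signal. Choosing the shorter spacer, or assigning 33 degrees to each nucleotide, gives the opposite ranking.

Support for this picture is limited to one scaffold family. Verify it with a series covering at least 20 added nucleotides at equal RNA concentrations, looking for a fall and a recovery. Lengths already stated in base pairs need no halving, and unstructured spacers should show no such cycle.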